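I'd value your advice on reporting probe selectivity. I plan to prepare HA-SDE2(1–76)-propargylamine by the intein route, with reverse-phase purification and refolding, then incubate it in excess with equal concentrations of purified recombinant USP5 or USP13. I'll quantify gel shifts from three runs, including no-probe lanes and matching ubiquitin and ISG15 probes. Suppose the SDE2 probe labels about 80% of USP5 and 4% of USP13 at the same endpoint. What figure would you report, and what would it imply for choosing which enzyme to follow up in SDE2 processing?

I'd report about 80% labelling of USP5 against 4% of USP13, a roughly twentyfold difference in endpoint labelling, and I'd follow up USP5 first. Give the concentrations, incubation time and spread across the three runs alongside it.

I'd keep the word "endpoint" because USP5 is approaching saturation, so the ratio may understate the difference in rates. A 4% shift is also hard to measure precisely: 3% or 5% would make the ratio about 27 or 16. The preference is clear either way.

Could USP13 be missing a partner that it has in cells? Possibly, but it would take a very large activation to close this gap, and nothing here points to one. An excess of covalent probe also lets even a sluggish enzyme accumulate label. Your ubiquitin and ISG15 lanes already show how reactive that preparation is. If they label USP13 well, it discriminates against SDE2, and if they label it poorly, you would describe it as weakly reactive overall. Neither outcome weakens the positive result with USP5, and the figure remains a description of the purified enzymes under your conditions.

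That 80% also tells me that the refolded probe is functional and that USP5 readily accepts the SDE2 domain at its active site. So my next experiment would be cleavage of full-length SDE2 by USP5, followed by looking for precursor accumulation in USP5-depleted cells.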